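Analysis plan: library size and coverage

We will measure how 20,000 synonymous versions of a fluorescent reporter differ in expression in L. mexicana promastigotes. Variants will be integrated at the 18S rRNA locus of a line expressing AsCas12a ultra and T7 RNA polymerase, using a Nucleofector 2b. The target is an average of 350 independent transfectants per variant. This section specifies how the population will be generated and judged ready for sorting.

Transfection will follow the Lonza Basic Parasite kit protocol, which in this system achieves about 1%, approximately 20 times the per-cell yield of Tb-BSF. Despite Cas12a cutting, collecting seven million integrants in Tb-BSF would take far more culture.

Each kit cuvette will contain 10⁸ cells in 100 µL of kit reagent, with 10 µg of PacI-linearized pTB105 library and 10 µg of T7-driven crRNA-4 template added in 20 µL of ultrapure water. It will receive one X-001 pulse. Reagent, cuvette and volume will all be fixed, as their separate contributions are undetermined.

Efficiency will be estimated from one pilot library cuvette, diluted into plates for selection immediately after pulsing, as −ln(fraction of empty wells) divided by input cells per well. The production run will use 7,000,000 ÷ (10⁸ × efficiency) cuvettes, rounded up, giving seven at 1% or ten at 0.7%.

Variant frequencies will be measured by sequencing the selected pool. Sorting will begin once the calculated coverage reaches 350-fold and poorly represented variants have been flagged.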